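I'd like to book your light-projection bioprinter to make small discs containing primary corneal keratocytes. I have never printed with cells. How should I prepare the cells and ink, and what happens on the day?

Book a cell-free trial first to settle the exposure, then half a day for cells. Send us your disc dimensions so we can confirm ink volume and wavelength.

For 405 nm, start with 7.5% GelMA and 0.25% LAP in PBS, sterile-filtered warm and kept dark. Culture the keratocytes serum-free, since serum turns them fibroblastic, and allow 2 million per mL, plus 25% spare.

On the day, harvest gently, resuspend in 37°C ink without bubbles, and print promptly, before the cells settle. Discs about 0.5 mm thick typically take minutes. Rinse in warm PBS, transfer to medium, and change it after an hour.

Bring medium, plates and a sterile spatula, and print extras for next-day live/dead staining. Round cells are normal at first. If many stain dead, reduce LAP or exposure to limit radicals. Two hours in 5 mM N-acetylcysteine, washed out before harvest, might also protect keratocytes, but check against untreated cells.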